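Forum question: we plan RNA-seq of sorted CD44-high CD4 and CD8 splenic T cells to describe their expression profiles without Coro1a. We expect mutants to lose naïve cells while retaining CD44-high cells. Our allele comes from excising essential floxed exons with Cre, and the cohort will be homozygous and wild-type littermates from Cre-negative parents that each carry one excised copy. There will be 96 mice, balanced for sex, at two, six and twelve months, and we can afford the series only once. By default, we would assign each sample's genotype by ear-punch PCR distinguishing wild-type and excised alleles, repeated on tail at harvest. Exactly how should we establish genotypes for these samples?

The main concern is whether ear and tail DNA represent the sorted cells. Coro1a loss impairs T cell survival, so any cells retaining a functional allele could become enriched over twelve months. In a conditional knockout, a few percent escaping deletion could come to dominate the CD44-high gate. Here, however, the excision is inherited from both parents and no Cre is present. Every cell of a homozygote starts with two excised copies, leaving no escapers to select, and a point mutation cannot restore missing essential exons.

The heterozygous mother is another possible source of functional cells. Maternal cells do enter offspring, but at frequencies orders of magnitude below one percent. Lymphopenia could favour them, yet they would need enormous expansion to affect a bulk profile, while competing with the CD44-high population that the mutants are expected to retain. That remote possibility does not justify diverting scarce sorted cells for DNA.

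Ordinary mistyping is more plausible. An illustrative error rate of 1% would give about one wrong assignment among 96 mice with a single test. With a second, independently collected tissue, the expected number mistyped twice falls to about 0.01, and discordant results identify the animals to retest. A systematic failure to amplify either allele would be evident because the expected heterozygotes would vanish from the litters.

Tubes could also be swapped after harvest, but Coro1a is abundantly expressed in T cells. With gene-body coverage, a swap between genotypes would be conspicuous from reads over the deleted exons during ordinary analysis, without another assay.

The risk that the sorted cells differ materially from the animal's assigned genotype is therefore very small. Genotypes should be established as planned, by ear-punch PCR for the wild-type and excised alleles, repeated on tail at harvest.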